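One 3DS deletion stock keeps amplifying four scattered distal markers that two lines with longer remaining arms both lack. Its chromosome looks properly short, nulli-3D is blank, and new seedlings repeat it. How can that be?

Most likely the stock still carries pieces of distal 3DS, either rejoined to the shortened arm or moved to another chromosome. Cytology measures the shortened chromosome, whereas PCR detects sequence anywhere in the genome. The gametocidal breakage used to make these lines can leave complex rearrangements, and fragments of several megabases can escape cytology. Your controls argue against ordinary homoeologue amplification or a contaminated extraction.

Check the stock's records for other aberrations. Sequence the four products alongside Chinese Spring, then test neighbouring markers in reference order on individual plants.

- If the products match 3D and their neighbours form positive blocks separated by gaps, you have retained fragments. One continuous block suggests an interstitial deletion or a single translocation.
- If the sequences differ, suspect Aegilops chromatin or another wheat background left from the stock's pedigree. Nulli-3D cannot control for copies unique to this stock, so request a fresh accession.
- If only some plants amplify, the seed lot is mixed or a fragment is segregating. Select and bag verified plants.

To locate the fragments, cross to one of the lines lacking all four markers and score about 50 F2 plants, using a marker or cytology to follow the short chromosome. Independent segregation puts them elsewhere. Low-coverage sequencing against a Chinese Spring control shows their extent more quickly, though usually not their location.

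Meanwhile, treat the four markers as distal on the evidence of the other two lines. Stop using this stock's breakpoint as a bin boundary, and recheck any marker called proximal only because it amplified there.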